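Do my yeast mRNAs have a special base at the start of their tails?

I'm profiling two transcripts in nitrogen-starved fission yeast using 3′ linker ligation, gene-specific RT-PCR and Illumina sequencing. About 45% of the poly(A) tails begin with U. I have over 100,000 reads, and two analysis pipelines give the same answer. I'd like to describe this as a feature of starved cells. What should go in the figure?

The figure needs counts from a differently prepared library beside your current ones. Amplicons made your way can put U nearly level with A at the first tail base even when other techniques detect little enrichment. Both pipelines received the same reads, so their agreement cannot exclude a bias introduced at the bench.

Make ribodepleted RNA-seq libraries from identically starved cells and extract reads crossing from each UTR into its tail. Check against the genome so that templated bases aren't counted. For each early position, calculate U reads over all reads reaching it. You only need a few dozen per transcript to distinguish 45% from a few percent. Cloning your PCR products won't settle this, because the clones went through the same ligation and amplification.

Show presence, frequency and location separately. Finding an occasional mixed tail does not confirm a large peak at position one.

This discrepancy has been examined in few transcripts, so your signal may be genuine. Until it replicates, label it as seen by amplicon sequencing and possibly technical.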